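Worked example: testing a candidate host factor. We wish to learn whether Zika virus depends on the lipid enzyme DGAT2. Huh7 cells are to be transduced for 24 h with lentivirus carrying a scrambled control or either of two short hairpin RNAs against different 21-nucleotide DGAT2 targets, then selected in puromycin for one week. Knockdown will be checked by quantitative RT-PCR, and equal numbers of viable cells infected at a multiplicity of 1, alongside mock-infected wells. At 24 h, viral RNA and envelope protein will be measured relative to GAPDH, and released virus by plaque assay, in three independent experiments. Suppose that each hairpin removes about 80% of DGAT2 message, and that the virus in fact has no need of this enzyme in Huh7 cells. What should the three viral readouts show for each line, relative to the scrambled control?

Both knockdown lines should look like the scrambled control. Viral RNA and envelope protein, each relative to GAPDH, should be about 100% of control, and plaque titres should be about the same, within ordinary experimental scatter. Mock-infected wells should show no specific viral signal and yield no plaques.

The reason is that removing 80% of the message for an enzyme the virus does not need takes away nothing that limits entry, genome replication, protein synthesis or release. All three lines have undergone the same transduction and puromycin selection, and equal numbers of viable cells receive the same dose of virus.

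One might wonder whether a hairpin could also silence some other gene that the virus does need. That can happen, but the unintended target would have to be both important to infection and suppressed enough to alter it. Such effects depend largely on the hairpin's sequence, so two different hairpins are unlikely to produce the same false result. An off-target effect would usually appear as one line disagreeing with the other, and nothing here gives us reason to predict one.

We therefore expect DGAT2 message at about 20% of control in each line, with all three viral readouts essentially unchanged across the three experiments. The experimenter would conclude that this degree of DGAT2 knockdown does not impair Zika virus replication or release in Huh7 cells at 24 h.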